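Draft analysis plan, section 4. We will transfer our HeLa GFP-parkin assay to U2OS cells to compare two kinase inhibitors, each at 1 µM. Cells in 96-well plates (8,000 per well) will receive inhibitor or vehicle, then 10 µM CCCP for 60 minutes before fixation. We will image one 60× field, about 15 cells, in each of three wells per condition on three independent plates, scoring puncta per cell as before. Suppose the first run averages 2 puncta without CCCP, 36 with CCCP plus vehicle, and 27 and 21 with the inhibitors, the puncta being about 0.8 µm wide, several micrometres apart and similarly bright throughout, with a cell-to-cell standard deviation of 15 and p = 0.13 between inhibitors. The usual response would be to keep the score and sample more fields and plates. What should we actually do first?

Your score counts separate GFP spots above a threshold, so before buying more precision I would ask whether a lower count could mean something other than less parkin recruitment. Depolarised mitochondria can cluster near the nucleus, merging many spots into a few and making strong recruitment look weak. But your puncta are about 0.8 µm wide and several micrometres apart, easily resolved at 60×, and merging should produce larger or brighter objects. Dimmer spots slipping below threshold would also lower the count, while more parkin per spot would go uncounted. Similar brightness throughout argues against both, so integrated intensity offers no obvious gain.

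GFP aggregates could pass for recruitment, but 2 puncta without CCCP against 36 with it shows little background. An inhibitor might alter how many mitochondrial fragments are available to label, although nothing in the spot sizes suggests that. It would bear on the mechanism of a confirmed difference more than on whether to measure it.

That leaves sampling. You have about 135 cells per condition. If they were independent, a standard deviation of 15 would give a standard error of about 1.8 on the six-punctum difference, and a p value far below 0.13. Your result is therefore plausible for a test across only three plates, perhaps with added variation between fields or plates. More fields will steady each well's mean, but only more plates add independent replication.

I am fairly confident that the usual response is right, though the difference itself remains unproven. Keep the score, start by imaging more fields in the wells you have already fixed, and use the resulting spread of within-plate differences to set the number of new plates in advance. Compare the inhibitors paired by plate, with the plate as the replicate.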